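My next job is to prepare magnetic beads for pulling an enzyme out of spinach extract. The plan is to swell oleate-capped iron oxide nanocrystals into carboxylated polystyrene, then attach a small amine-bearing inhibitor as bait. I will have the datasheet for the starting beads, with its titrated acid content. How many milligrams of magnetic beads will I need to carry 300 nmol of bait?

What catches my eye is that oily nanocrystals go in before the coupling. Oleate-capped CdSe/CdS dots swollen into non-crosslinked carboxylated polystyrene sit at the surface and cost about two-thirds of the small-amine capacity, though titratable acid increases. I can't assume that fraction for iron oxide, but the datasheet won't tell me usable sites either.

I'll start with the releasable reporter N-APPA on my magnetic beads, running the starting beads too to see whether loading matters here. For each 5 mg sample, I'll activate with excess EDC/sulfo-NHS (MES, pH 5, 1 hour), couple 0.2 µmol of reporter (phosphate, pH 8, overnight), wash, and cleave (4 mM TCEP, 45 minutes). Then I'll read the particle-free supernatant at 343 nm against a no-reporter bead blank.

Absorbance over 1 cm, divided by 8,000, gives molar 2-thiopyridone, which I'll convert to nmol/mg using volume and bead mass. Since I'm offering only 40 nmol/mg, I'll confirm saturation with extra reporter.

I'll divide 300 nmol by the magnetic beads' own capacity and set aside that many milligrams.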